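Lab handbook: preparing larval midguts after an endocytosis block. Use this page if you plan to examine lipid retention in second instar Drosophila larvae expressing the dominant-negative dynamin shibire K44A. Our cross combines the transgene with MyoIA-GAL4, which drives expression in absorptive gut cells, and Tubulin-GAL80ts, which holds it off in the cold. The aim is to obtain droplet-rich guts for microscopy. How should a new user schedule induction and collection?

1. Plan a harvest about 6 hours after induction. In these larvae, droplets are increasing at 3 hours and occupy most of the posterior midgut at 6. By 24 hours they have nearly disappeared, so extending induction to strengthen the effect loses it.
2. Start with rearing at 18°C and induction at about 29°C. Warm the food beforehand so that the temperature change is prompt.
3. Put driver-only larvae through every step alongside the cross. They reveal changes due to heat, handling or growth.
4. Mix dye into the food. Once larvae stop eating, droplet changes can no longer be assigned solely to lipid transport.
5. On your first run, take Nile red samples at 0, 6 and 24 hours, because your conditions could shift the timing.
6. Let those samples set the harvest. A rise and fall unique to the mutant means collecting near 6 hours. Continued loading above controls makes later collection acceptable. The same change in both groups means reviewing temperature, food and stage. No accumulation means checking 3 hours, 12 hours and transgene expression.
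7. In full experiments, start batches at intervals so that each is induced for the same duration. Stain siblings at collection to show that the material really is loaded.

New users often ask, "Does anyone actually know why the fat comes and goes?"

The initial rise probably reflects failed export. Lipid transfer particle, which loads gut lipid onto the carrier lipophorin, gathers at cell boundaries at the same time, which fits that explanation. The disappearance is unexplained. A prolonged block might hinder lipid uptake, injure the cells or stop the larvae feeding, but none of these is established as the cause. You can collect loaded guts without settling it, so use 6 hours unless your own stains favor another time.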